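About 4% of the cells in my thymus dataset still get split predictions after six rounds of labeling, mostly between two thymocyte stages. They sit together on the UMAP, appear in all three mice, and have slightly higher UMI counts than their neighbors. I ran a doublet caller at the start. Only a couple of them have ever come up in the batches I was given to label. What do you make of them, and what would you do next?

My best bet is a real intermediate between the two stages, which your loop has barely sampled. Thymocyte development is continuous, and with only a couple of labels there, the model has had little chance to learn these cells.

I would weigh three explanations, in this order:

1. They are transitional. Expect graded stage markers and often a program of their own, such as Cd69 and Itm2a around positive selection. Give them an intermediate label or report pseudotime.
2. They are cycling, which raises UMI counts and can mask stage identity. Look for Mki67, Top2a and high S or G2M scores. If so, record cycle phase separately and retrain without those genes. Proliferation also follows beta selection, so both explanations can hold.
3. They are doublets, since callers miss pairs of similar cells and these would recur in every mouse. Expect both full programs added together, nothing unique, and borderline doublet scores. The modest UMI increase makes this less likely, but remove them if the evidence agrees.

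The quickest test is to plot stage markers, cycle scores and doublet scores for this group beside both neighbors and some simulated doublets of the two. Genes that peak in the group argue against a simple mixture. If you pooled hashed mice, enrichment for two hashtags is strong evidence of doublets.

Next, label 20 to 30 of them directly, spread across the group and the mice, allowing "intermediate" and "unsure". Retrain and check on another 20 held back.

Also find out why they so rarely reach you. Random picking would give about four per hundred labels, and uncertainty sampling should give far more. Check whether your selector excludes high-count cells or picks around a moderate uncertainty percentile, such as the 75th. Such a band skips the hardest cells every round and can do worse than random, so take the most uncertain instead and reject doublets individually. Reserve a third of each batch for the smallest gaps between the top two probabilities.

If they still split and look like singlets, keep the probabilities and stop forcing a boundary. Confirm by flow cytometry if a conclusion depends on them.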